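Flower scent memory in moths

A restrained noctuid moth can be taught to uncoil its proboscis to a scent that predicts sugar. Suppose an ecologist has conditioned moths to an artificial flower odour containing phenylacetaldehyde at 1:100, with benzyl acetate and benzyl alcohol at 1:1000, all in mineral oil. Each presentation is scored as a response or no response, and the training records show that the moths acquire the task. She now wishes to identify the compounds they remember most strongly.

An all-or-none response shows only that a threshold was crossed. A concentrated odour can carry a weak memory over that threshold, so compounds tested at training strength may look alike despite unequal learning. Equalising them at a high concentration leaves the same ceiling. The essential measure is to test them all at a common dilution about ten times weaker than the lowest used in training, where a well-learnt compound is more likely to keep working than a poorly learnt one.

First, make up each compound at 1:10,000, 1:1000 and 1:100. Expect the first of these to reveal the most.

Second, establish with other moths that each compound can be learnt and discriminated at 1:10,000. An odour they cannot smell would otherwise appear unlearnt.

Third, run a pilot. The tenfold guideline rests on limited honeybee work with hexane, and both species and solvent may shift the useful range. Extend the series downwards if every compound rivals the blend. If responding disappears, try an intermediate level such as 1:3000.

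Fourth, condition at least 30 moths per blend. Three rewarded trials at ten-minute intervals and one the following day make a starting schedule, to be checked in the pilot.

Fifth, offer the compounds without reward in ascending concentration, in random order within each level. Separate the tests with blend trials rewarded for 0.5–1 second, which maintains responding without filling the animal. Analyse moths that continue to answer the blend, and declare exclusions. Later tests follow more training, so assign each dilution its own group if those effects must be separated.

Sixth, train further groups with each compound dominant, and one with equal proportions. An advantage caused by concentration should move with the dominant compound.

Finally, follow Cochran's Q with McNemar tests against the blend at 0.05/k, where k is the number of comparisons. Give the response proportions as well, since failure to find a difference does not prove equality. The resulting ranking describes only this flower odour.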